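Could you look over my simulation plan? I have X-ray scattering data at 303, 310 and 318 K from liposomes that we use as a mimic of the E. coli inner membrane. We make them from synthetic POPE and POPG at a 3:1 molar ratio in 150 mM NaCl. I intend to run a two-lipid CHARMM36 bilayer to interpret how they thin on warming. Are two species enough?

Yes, use POPE and POPG at 3:1.

A short lipid list causes trouble when it replaces a diverse natural extract. Keeping only the dominant species can inflate saturation and remove minor chains that loosen packing, leaving the model too ordered, particularly when cold. One then restores the saturated fraction and may replace 18:1 Δ11 with Δ9, although labs report mixed success and that remedy needs checking against a full-composition run.

Your liposomes contain just two synthetic lipids, so the model discards nothing. Half of the chains are saturated in both the tube and the simulation.

Build each leaflet from 75 POPE and 25 POPG, hydrate it well, and add counterions and 150 mM NaCl. Run replicates at each experimental temperature with semi-isotropic pressure coupling. Discard the period during which the area is still drifting, then calculate electron density profiles and form factors. Compare these directly with your scattering data, and use the same definition of thickness for both when you plot it against temperature.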